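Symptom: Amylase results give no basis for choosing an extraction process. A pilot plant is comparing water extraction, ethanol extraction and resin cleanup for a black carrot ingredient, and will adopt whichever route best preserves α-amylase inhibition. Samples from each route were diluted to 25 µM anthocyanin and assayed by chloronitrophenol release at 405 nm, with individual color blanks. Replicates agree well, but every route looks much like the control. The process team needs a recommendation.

The customary response is to trust the blank-corrected slopes, declare a tie and choose the cheapest route. However, black carrot material can raise apparent chloronitrophenol release enough to wipe out inhibition of around a tenth to a quarter. Blanks without enzyme leave this error in place, and it can persist through HPLC purification. The routes could therefore differ in ways the plate cannot show.

Begin with a quick optical check. Hold samples at assay pH for one hour, at no more than about 50 µM. Prepare pH-matched chloronitrophenol standards with and without each sample, and use the sample's own calibration slope if it differs. This addresses possible enhancement of product absorbance by accompanying compounds, but neither that explanation nor the correction is established.

Base the decision on single-injection isothermal titration calorimetry.

1. Confirm each sample's anthocyanin content. Fill the cell with about 1 mM substrate, with or without 100 µM anthocyanin, and let it settle at 37 °C.
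2. Deliver enzyme in one injection, to about 5 nM. Collect baseline-corrected power, P(t), until the signal returns to baseline. Adjust the enzyme amount if inhibited runs do not finish.
3. Integrate to find accumulated heat, Q(t), and overall heat, Qtot. For initial substrate S0, calculate rate as v = S0 × P(t)/Qtot and unreacted substrate as S = S0 × (1 − Q(t)/Qtot).
4. Overlay the plots of v against S. Active samples start at lower power and take longer. Confirm that their overall heat resembles the control's.
5. Include commercial cyanidin-3-glucoside at the same concentration, with identical enzyme, substrate and pH.
6. Rerun at 25 µM. Where calorimetry alone detects inhibition at that dose, rank the routes by calorimetry.

Do not skip the last step. Outcomes are mixed across laboratories, and it shows whether masking affects your material. A single-dose ranking can guide process selection, but it does not supply an inhibition constant for the product specification.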